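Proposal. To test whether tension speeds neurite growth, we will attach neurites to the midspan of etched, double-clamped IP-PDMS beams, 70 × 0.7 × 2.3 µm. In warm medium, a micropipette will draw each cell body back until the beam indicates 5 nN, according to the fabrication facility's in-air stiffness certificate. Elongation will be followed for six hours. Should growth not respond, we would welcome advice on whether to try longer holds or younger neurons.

Review. Both fallbacks assume that the intended load arrives, yet it is set by a spring certified outside its working environment. Narrow structures anchored at each end may be stiffened by stress from fabrication, and if wetting relieves that stress, the same displacement delivers less force.

The mechanism is only probable, but these beams do lose about five sixths of their stiffness in liquid. The nominal 5 nN would be under 1 nN, and the authors could declare neurites indifferent to a load that was never applied.

The next thing to try, preferably before any neurons, is a submerged calibration. Push sideways at midspan with a calibrated tipless AFM cantilever within threefold of 0.002 N/m, using rigid substrate as the reference. Carry the curves up to 5 nN, which should need roughly 2 µm, since linearity at that load shouldn't be assumed. Confirm the value over six hours in warm medium, although warming and time add little to the initial drop. Beam theory and simulations that ignore prestress fall three to eight times short of the wet stiffness, and should neither stand in for it nor correct it. Set the pipette's pull from the measured wet curve.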